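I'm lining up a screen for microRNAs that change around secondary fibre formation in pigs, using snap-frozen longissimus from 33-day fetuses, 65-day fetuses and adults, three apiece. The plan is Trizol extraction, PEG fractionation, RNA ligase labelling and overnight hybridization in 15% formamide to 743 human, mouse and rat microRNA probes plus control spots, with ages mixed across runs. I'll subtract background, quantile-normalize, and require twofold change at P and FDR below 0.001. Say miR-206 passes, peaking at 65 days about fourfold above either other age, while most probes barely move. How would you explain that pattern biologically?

I'd read it as miR-206 rising with the wave of myoblast differentiation that builds secondary fibres. At 33 days primary fibres are only starting to form, by 65 days many myoblasts are fusing around them, and adult muscle has little differentiation going on. MyoD and myogenin induce miR-206, which promotes differentiation by repressing targets such as Pax7. Adult longissimus is also mostly fast muscle, where miR-206 is lower.

Could the array create that peak? Ligase and hybridization biases depend largely on sequence, so they should cancel across ages. Your runs are mixed, and with most probes steady, quantile normalization is unlikely to manufacture a fourfold change. So miR-206 is a good candidate regulator of secondary myogenesis.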